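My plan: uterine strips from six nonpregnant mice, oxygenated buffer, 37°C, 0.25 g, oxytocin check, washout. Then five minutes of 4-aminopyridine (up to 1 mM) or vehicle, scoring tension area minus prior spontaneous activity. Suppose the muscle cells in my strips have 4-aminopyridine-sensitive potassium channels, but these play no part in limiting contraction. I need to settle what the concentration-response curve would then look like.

The readout is tension, so blocking a channel will register only if its current was restraining contraction. Here the drug can bind and block the muscle's channels, but by assumption that does not increase the force or frequency of contractions. Raising the concentration just blocks more of a current that has no bearing on the score.

Could the drug raise tension by another route? Nonpregnant uterus contains nerves, and 4-aminopyridine can enhance transmitter release. To produce a rising curve, though, it would have to drive enough excitatory release from cut, unstimulated nerves to add appreciably to the muscle's own rhythm within five minutes. That is possible near the top dose, but its main effect is to amplify release from nerves that are already firing, and spontaneous uterine activity is myogenic. I would not predict a substantial response on that basis.

Subtracting prior activity centres each strip near zero. Individual scores will fall on either side, since a five-minute window can catch one contraction more or fewer, and any rundown will also appear with vehicle. The oxytocin check establishes that the strips can respond, so a lack of response will not just mean dead tissue.

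I expect an essentially flat curve up to 1 mM, overlapping vehicle at about zero net tension area, with no EC50 to fit. It would look the same as if the channels were absent.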